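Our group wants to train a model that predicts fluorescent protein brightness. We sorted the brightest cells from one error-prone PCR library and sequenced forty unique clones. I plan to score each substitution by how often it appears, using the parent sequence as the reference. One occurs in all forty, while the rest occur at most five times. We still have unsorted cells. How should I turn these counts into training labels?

Measure the baseline before making labels, or your model may learn the library's ancestry as brightness. Each count reflects both starting abundance and sorting. A scarce template variant can become the majority through PCR or cloning, then appear in forty otherwise different clones while doing nothing. The parent reference says nothing about that abundance.

Begin by sequencing about four colonies from the unsorted cells, grown with plasmid selection alone and picked without looking at fluorescence. Finding your top substitution among them marks it as probable background. Until you have checked, label its effect unknown.

That small sample only exposes dominant variants. For numerical labels, deeply sequence the unsorted pool, and ideally the sorted one. Calculate log2(sorted frequency / unsorted frequency) for each substitution, flagging low counts as unreliable. A change going from 95% to 100% scores only about 0.07, although such a common change has little room to rise.

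Check that substitution and your best-scoring candidates individually in a purified, verified parent clone, using fresh cells. Also pair apparent failures with the shared change before labeling them neutral.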